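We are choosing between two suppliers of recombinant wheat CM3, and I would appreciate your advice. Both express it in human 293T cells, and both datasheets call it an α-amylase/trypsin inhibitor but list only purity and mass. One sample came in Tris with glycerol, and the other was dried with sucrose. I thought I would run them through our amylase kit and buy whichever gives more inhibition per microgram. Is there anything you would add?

I would replace the kit with an α-glucosidase assay. The datasheets give a family name, which guarantees no activity. Neither amylase nor trypsin need respond to human-cell CM3, or to Pichia-derived 0.19, CM1 or CM3, so your suppliers could tie at zero. Human-cell CM3 can inhibit α-glucosidase, though this is not widely confirmed and your first run must verify it.

Dialyze both products into 100 mM phosphate, pH 6.8, since their different additives could distort the ranking, and measure their concentrations. Give 50 µL of each serial dilution 10–15 minutes at 37 °C with 50 µL of yeast enzyme at about 0.1 U/mL. Add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and monitor 405 nm for 20 minutes. Using background-corrected linear slopes, calculate inhibition as 1 − (CM3 rate / buffer rate).

Look for a dose response, with acarbose inhibiting and each supplier's mock purification, which you should request, doing nothing. The lower IC50 then identifies the more potent product. If neither inhibits, change the α-glucosidase source before calling either defective.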